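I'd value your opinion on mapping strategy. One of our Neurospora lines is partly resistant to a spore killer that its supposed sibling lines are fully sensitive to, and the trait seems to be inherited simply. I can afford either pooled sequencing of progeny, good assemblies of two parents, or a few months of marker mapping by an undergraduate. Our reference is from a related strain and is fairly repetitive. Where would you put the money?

I'd put the money into pooled sequencing. It suits a simple trait, and a related reference should be good enough to locate it using uniquely mapping reads.

Cross the resistant line to a sensitive sibling, with no killer present, since Sk-2 and Sk-3 suppress recombination across much of linkage group III. Have the undergraduate testcross 150 to 200 progeny to the killer and score black versus white ascospores alongside parental controls. Pool 40 to 50 unambiguous progeny per class, sequence each pool to about 50 to 80 times coverage, and include both parents at about 30 times. Mask repeats and plot allele frequency differences in sliding windows. Freeze the progeny individually so that recombinants can narrow the interval later.

If your killer is Sk-2 or Sk-3, first Sanger sequence the known resistance gene, rsk, in both parents. A difference that cosegregates could save you the whole exercise.

The other options win in particular circumstances:

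- Assemblies are better if the trait is already tied to a repetitive or rearranged region, or if your peak lands on sequence that the reference represents poorly.
- Marker mapping is better once you have a candidate region, but is slow for a whole genome.

Partial resistance makes misclassification your main risk, so retest borderline progeny or leave them out.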